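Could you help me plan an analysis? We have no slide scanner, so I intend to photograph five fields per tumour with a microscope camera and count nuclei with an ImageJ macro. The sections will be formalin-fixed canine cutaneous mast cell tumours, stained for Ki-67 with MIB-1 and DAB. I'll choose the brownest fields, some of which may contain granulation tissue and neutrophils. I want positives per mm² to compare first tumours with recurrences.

Your macro will count stained bystanders just as a scanner would. Reactive stromal cells label and granulocytes can stain faintly, so the brownest field may overstate tumour proliferation. Expressing the count per mm² removes none of them.

Choose fields within tumour, away from ulcers, adnexa, larger vessels and lymphoid follicles. Note whether inflammatory cells amount to under 1%, 1–10% or over 10% of tumour cells.

Keep illumination and exposure fixed, and measure mean DAB at each nuclear centre. On a 0–255 scale with 0 darkest, begin with positive at 170 or less and strong below 70, adjusting for your camera.

Next, examine about 100 macro positives from a few inflamed slides, recording cell type and intensity. Nearly all tumour cells means your count can stand. Many bystanders, few of them strong, means trying strong nuclei per mm² as an extra measure. Frequent strong bystanders, or unidentifiable cells, means trying KIT/Ki-67 double labelling.

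For single-stained slides, mark scores as unreliable where inflammation exceeds 10% or reactive stroma is abundant. Then present your comparison with and without the tumours above 10%.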